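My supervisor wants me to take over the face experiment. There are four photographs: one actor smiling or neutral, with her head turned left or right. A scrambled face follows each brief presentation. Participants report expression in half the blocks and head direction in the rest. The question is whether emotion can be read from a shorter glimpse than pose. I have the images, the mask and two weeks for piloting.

A single mask can hide different pictures by very different amounts. Bright teeth might survive ours while closed lips vanish. Then "I saw nothing" would usually mean "neutral", a useful hint for expression and a useless one for direction. Tuning mean accuracy would leave that hint in place.

My two weeks should therefore go on equalising detection of the individual photographs. I'll ask "face or no face?", with no face on half the trials, a jittered mask, and all images mixed across the full range of delays. For every participant, image and delay, I'll subtract z(false-alarm rate) from z(hit rate) and bootstrap that d′. Where performance is midway, do both neutral images fall behind? If so, I'll alter their contrast and repeat.

When can I stop? With neutral and smiling faces seen with probabilities a and b, always guessing "neutral" gains (b − a)/4. That must be small against our expected effect. Both tasks then get the same adjusted images. Evidence for this fix is thin, so I'll also measure detection in the main sessions.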